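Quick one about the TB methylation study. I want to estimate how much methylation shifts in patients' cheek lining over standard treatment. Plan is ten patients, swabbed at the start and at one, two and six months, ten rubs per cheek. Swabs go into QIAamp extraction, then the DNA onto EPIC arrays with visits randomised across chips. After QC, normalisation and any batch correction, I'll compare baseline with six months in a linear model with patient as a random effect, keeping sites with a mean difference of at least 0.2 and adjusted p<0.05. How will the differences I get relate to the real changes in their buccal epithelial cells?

They'll be differences in the whole swab, and could be quite far from the changes within the epithelial cells. They will combine those changes with any shift in which cells you collected.

A cheek swab picks up leukocytes, largely neutrophils, as well as epithelium. The leukocyte share varies considerably between swabs and with oral inflammation, and QIAamp extracts DNA from all of it. At many thousands of CpGs, the two cell types differ in methylation by 0.6 or more. As a rough example, if leukocytes fell from 40% to 10% during treatment, a site differing by 0.8 between cell types would move by 0.24. That clears your threshold without any cell changing its methylation. Smaller shifts would contribute less, but recovery from TB and months of antibiotics could plausibly move the mixture in the same direction across patients.

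Real epithelial changes are also diluted. If epithelium supplies 70% of the DNA, a true shift of 0.25 reads as about 0.18 and is discarded. Among the sites that do pass, selecting on a large difference in only ten patients tends to exaggerate the size of the change in the swab.

Ten rubs standardises the effort but not the cell mixture. Randomising chips handles array effects, and the patient term handles stable differences between people, so neither removes a change in composition over time.

You can estimate epithelial and immune fractions from the EPIC data themselves, using a reference method such as EpiDISH. Plot those by visit, include the fraction as a covariate, and see which differences remain. If composition tracks treatment closely, ten patients won't separate the two well, and you'd need to enrich epithelial cells before extraction to get the estimate you want.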